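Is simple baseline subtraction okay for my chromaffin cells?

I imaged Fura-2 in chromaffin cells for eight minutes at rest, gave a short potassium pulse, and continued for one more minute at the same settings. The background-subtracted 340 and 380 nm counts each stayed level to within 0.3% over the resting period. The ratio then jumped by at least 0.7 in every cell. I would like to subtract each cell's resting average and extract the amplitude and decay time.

Yes, go ahead. A fixed baseline misleads when the two wavelengths fade at different rates and make the ratio creep. In that case, you would fit an exponential to the pre-stimulus frames only, project it forward and divide it out.

Both of your channels held steady for eight minutes, however, so fading over one further minute is negligible against a jump of 0.7. Subtract the resting average, take the peak A at time tp, and fit A·exp[−(t − tp)/τ] to obtain the decay time τ.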